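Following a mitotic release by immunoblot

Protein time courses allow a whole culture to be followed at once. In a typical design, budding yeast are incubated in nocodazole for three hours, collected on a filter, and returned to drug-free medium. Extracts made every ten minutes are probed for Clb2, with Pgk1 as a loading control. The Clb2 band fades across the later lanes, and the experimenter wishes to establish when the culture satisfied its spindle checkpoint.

Film identically treated cells carrying Mad2-GFP and Clb2-mCherry from G1, and score Mad2 as each cell begins degrading Clb2. Localization more than 10% above the highest G1 reading indicates slippage, whereas anything lower indicates satisfaction.

A fading band demonstrates APC/C activation but pools both outcomes. Despite the fresh medium, half or more of the cells that destroy their Clb2 may begin before Mad2 has left the kinetochores. Sampling more often cannot separate them. If only the blot is available, report Clb2 degradation, adding that attachment is unknown and slippage may predominate.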